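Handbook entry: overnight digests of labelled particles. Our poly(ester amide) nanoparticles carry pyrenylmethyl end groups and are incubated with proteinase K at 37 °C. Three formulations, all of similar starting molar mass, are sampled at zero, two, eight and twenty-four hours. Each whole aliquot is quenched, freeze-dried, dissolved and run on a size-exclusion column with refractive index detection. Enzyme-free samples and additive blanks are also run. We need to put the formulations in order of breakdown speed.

Rank the formulations by loss of intact polymer, as usual.

1. Check the readout. Pyrene's I_III/I_I in these particles starts water-like, rises and can fall back, which makes peak timing necessary for fluorescence data. Refractive index detection measures polymer concentration, so that problem is absent.
2. Subtract the blanks and integrate the original polymer's elution window, because additives and fragments also give signals.
3. Divide by the time-zero area and compare matching times, because greater loss means faster breakdown.
4. Confirm that enzyme-free samples hold steady, so that the loss can be attributed to the enzyme.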